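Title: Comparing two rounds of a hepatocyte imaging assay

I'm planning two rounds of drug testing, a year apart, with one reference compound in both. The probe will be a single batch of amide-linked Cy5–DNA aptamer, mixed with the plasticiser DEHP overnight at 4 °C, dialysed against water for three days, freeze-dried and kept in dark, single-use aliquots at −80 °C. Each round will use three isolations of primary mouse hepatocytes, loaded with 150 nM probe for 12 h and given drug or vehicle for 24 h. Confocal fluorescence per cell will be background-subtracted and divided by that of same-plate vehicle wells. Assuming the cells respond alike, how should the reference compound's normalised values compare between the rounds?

The main difference between rounds is a year of probe storage. DNA and amide linkages are very stable when dry at −80 °C, darkness protects Cy5, and single-use aliquots avoid repeated thawing and condensation. Any modest loss of brightness would also affect drug and vehicle wells equally: a 20% loss would turn readings of 60 and 100 into 48 and 80, leaving the ratio at 0.60. Deterioration would have to bring the signal near background or change how cells handle the probe, and neither is likely.

Preparation could affect the cargo, because hydrophobic DEHP can dissociate and stick to tubing and vessels during three days of dialysis. That loss could be substantial, but dialysis and freeze-drying happen once for the whole batch, so both rounds inherit the same material. DEHP is too involatile for appreciable further loss in the freezer. Its uncertain loading limits what the signal means, since fluorescence follows Cy5 and does not establish DEHP retention, but creates no difference between rounds.

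Given cells that respond alike, the reference compound should give approximately the same normalised values in both rounds, within the scatter among isolations and with no systematic shift from storage. Raw intensities may differ, but no correction for probe age should be needed.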